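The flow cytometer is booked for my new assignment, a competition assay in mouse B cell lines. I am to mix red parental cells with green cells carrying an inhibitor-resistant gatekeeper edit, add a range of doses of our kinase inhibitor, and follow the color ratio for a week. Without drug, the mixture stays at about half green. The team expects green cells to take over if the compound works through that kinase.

A steady untreated mixture doesn't prove the enzyme is healthy. Green cells might manage on half the activity by drawing on a second kinase. Should our compound block that one too, they could tie or lose despite their resistant enzyme.

I'll measure drug-free substrate phosphorylation with equal amounts of both enzymes. I'll also dose mixtures with a selective blocker of the suspected backup, a backup-sparing target inhibitor that the edited enzyme resists, and an unrelated drug. Green depletion by the backup blocker, but neither of the others, would suggest a confounded competition without proving on-target action.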